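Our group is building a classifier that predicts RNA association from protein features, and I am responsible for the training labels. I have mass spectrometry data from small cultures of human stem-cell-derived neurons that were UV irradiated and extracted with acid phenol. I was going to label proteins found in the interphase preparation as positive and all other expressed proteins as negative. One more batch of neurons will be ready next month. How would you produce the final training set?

A protein enters such a dataset when enough copies stay attached to RNA throughout extraction. UV appears to attach only a small minority, so small cultures will put many real binders among your negatives. Your classifier could end up learning abundance and photoreactivity.

Spend next month's neurons on formaldehyde capture, which retains far more protein. Apply 0.1% in PBS at room temperature for 10 minutes, followed by a 5-minute quench in 125 mM glycine. Isolate the TRIzol interphase three times, methanol-precipitate it, and heat it in buffered 1% SDS (95 °C, 20 minutes). After cooling and overnight RNase A/T1 treatment, re-extract and collect the organic-phase protein.

Selectivity is documented only for several markers in HEK293T cells. Compare equal portions of fixed, irradiated, uncrosslinked and RNase-omitted neuronal samples, requiring RNase-dependent SRSF1 and exclusion of actin and histone H3.

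For labels, remove glycoproteins and set the cutoff where the true-positive rate most exceeds the false-positive rate on reference lists. Treat undetected proteins as unknown. Positives will include indirect partners, so any label of direct binding needs UV evidence.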